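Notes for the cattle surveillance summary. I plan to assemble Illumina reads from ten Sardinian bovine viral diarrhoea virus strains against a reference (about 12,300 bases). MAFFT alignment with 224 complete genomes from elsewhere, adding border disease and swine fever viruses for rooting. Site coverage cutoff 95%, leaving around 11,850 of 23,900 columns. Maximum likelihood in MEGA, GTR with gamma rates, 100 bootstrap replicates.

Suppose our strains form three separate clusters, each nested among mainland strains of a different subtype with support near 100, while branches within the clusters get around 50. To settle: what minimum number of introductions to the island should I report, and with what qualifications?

The count begins with lineages reaching Sardinia, of which only some persist and only ten strains are sampled. Extinct and unsampled lineages are left behind, which can only lower the number detected.

At assembly, reads from divergent subtypes may fail to map, particularly in variable regions such as E2. Those positions become either missing data or, if filled carelessly, reference sequence. Reference filling would tend to pull the strains together, however, and could hardly create the many substitutions needed to place them within three different subtypes. Poorly covered positions should simply be masked.

Filtering then removes about half the columns, which could matter if they held much of the ancestral signal. Yet a genome has only about 12,300 bases, so a 23,900-column alignment must be heavily padded with gaps, plausibly from rare insertions and poorly matching outgroup regions. The retained 11,850 columns equal about 96% of one genome's length. What is discarded is mostly absent from most sequences, and is very unlikely to overturn subtype separation.

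Finally, the tree is converted into a count. Support near 50 leaves the order within clusters unresolved, as expected among close relatives, but rearranging those tips does not change the count. That rests on three strongly supported placements among different mainland subtypes. A single ancestral arrival would require the subtypes to have diverged on Sardinia and then seeded the mainland repeatedly, which is far less plausible.

The summary should report at least three independent introductions, one for each subtype cluster. This is a lower bound, since sampling is limited and any cluster could conceal several arrivals of similar viruses. The nearest mainland genomes do not establish the exact sources, and this tree gives neither dates, import routes nor the order of transmission between herds.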